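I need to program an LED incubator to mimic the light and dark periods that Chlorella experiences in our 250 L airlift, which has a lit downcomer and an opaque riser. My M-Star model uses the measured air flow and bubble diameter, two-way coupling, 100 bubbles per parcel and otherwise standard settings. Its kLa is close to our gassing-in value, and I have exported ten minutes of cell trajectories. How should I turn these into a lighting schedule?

Your schedule depends on liquid speed, and these trajectories are probably much too slow. M-Star has by default multiplied one bubble's force by the square root of the parcel count, so your 100 bubbles push like ten. Even at 50 per parcel, expect about half the circulation and therefore roughly doubled dark periods. Matching kLa offers little reassurance, because slower liquid holds bubbles longer and keeps their area up.

1. Look up the third-law coupling exponent, n in the force multiplier N^n, and rerun with n = 1 and the smallest parcel size N you can afford. At your scale, that should recover the velocities of individual tracking.
2. Make sure the surface stays stable and local gas fractions stay below one. This becomes a greater concern in industrial vessels.
3. Check mean velocity, holdup and kLa individually against an N = 1 case, scaled down if needed. Also compare with real loop times and holdup.
4. Export fresh trajectories after the flow settles, label each point lit or dark, and draw your LED intervals from the durations of those visits.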